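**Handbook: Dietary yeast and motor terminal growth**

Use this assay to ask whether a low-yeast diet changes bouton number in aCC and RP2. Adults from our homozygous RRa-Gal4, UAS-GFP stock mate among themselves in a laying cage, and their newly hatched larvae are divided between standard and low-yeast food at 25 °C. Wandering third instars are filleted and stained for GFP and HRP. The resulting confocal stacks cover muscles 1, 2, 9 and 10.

RP2 labeling can drop out at third instar when this stock is outcrossed, because one driver-GFP copy generally shows only aCC. These larvae come straight from the homozygous stock and have two copies on either diet. Use the normal scoring procedure, with no additional crosses.

1. Inspect the first stacks for GFP on all four muscles, and note the fraction of hemisegments labeled. Reports of this driver's pattern differ between labs, so confirm it during routine staining checks.
2. Code the filenames, so that knowledge of the diet cannot influence counting.
3. Score aCC on muscle 1 and RP2 on muscles 2, 9 and 10. Include only boutons traceable to the relevant cell, because HRP reveals neighboring inputs too.
4. Use the same segments throughout and measure muscle area, since diet can alter overall growth.
5. Compare diets for each neuron, averaging within each larva because its terminals are not independent. The siblings on standard food are suitable controls, as their driver and reporter dosage already matches.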